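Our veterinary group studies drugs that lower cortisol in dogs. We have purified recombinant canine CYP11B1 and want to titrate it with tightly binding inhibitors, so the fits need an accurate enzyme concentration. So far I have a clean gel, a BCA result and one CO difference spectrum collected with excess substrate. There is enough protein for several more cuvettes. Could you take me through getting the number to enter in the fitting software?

Treat your present CO result as a possible underestimate. Human CYP11B1 is reduced only partially by dithionite, even in excess substrate, and the dog enzyme may behave likewise. Ferric protein binds no CO and drops out of a difference spectrum unnoticed. BCA cannot settle the matter because it also counts protein without heme.

Start with a measurement that needs no reductant.

1. Make two samples of roughly 1 µM at room temperature in 50 mM potassium phosphate, pH 7.4, with 150 mM NaCl, 20% glycerol and 0.05% Tween 20. Use 1 cm cuvettes.
2. Collect absolute spectra against a matching enzyme-free blank now and after each addition. Expect an initial maximum near 417.5 nm. One near 392 nm suggests something is already bound.
3. Bring one sample to 400 µM 11-deoxycorticosterone using a concentrated DMSO stock. Look for a full shift to about 392 nm. Canine affinity may differ, so verify that more steroid does nothing. If a shoulder persists, look for imidazole or another competing ligand.
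4. Multiply A393 by the dilution and divide by 0.096 to obtain the stock in µM.

Next, see whether you can get complete CO complex formation.

5. Give the other sample 5 mM Cymal-5 without steroid. This detergent allows full conversion of the wild-type human enzyme, but you will have to establish that for yours.
6. Add a few grains of fresh dithionite, record the spectrum, and gently bubble CO in a fume hood.
7. Rescan until the band near 448 nm reaches its height. A remaining 392 nm band reveals unreduced protein, while a 420 nm bump points to inactive P420.
8. If neither appears, subtract the step 6 spectrum. The stock in µM is (ΔA450 − ΔA490) × dilution / 0.091.

Agreement between the two supports entering that concentration. If step 7 shows a problem, enter the step 4 value, remembering that it uses a general P450 coefficient and may include inactive heme. Run the inhibitor titrations without Cymal-5, which could compete for the binding site.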